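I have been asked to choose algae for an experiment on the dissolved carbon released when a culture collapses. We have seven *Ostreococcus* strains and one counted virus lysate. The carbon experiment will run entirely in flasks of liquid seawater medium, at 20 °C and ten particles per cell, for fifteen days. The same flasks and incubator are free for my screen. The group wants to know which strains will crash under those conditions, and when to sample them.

I should run an ordinary liquid screen under the exact conditions of the carbon experiment.

I did consider adding plates. If the question were which strains this virus can lyse at all, I would need them, because a strain that survives in liquid can still clear in soft agarose. That trouble arises when a result from one format is taken to hold in another. Our experiment will only ever use flasks, and I can screen in those very flasks. A strain that cleared only on a plate would give us no collapse to sample.

My steps are these.

1. I will grow all seven strains to exponential phase in the intended medium, at 20 °C and under the intended lighting.
2. I will split each starter into replicate infected and control flasks at about 10^6 cells per ml, and we will keep that density for the main run. Infected flasks will get 10^7 virus particles per ml, and controls will get an equal volume of medium.
3. I will read chlorophyll fluorescence daily for fifteen days and divide each infected reading by its matching control.
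4. I will look at every curve from beginning to end. An early reading alone could miss a slow decline, and a final reading alone could miss a crash followed by regrowth.
5. I will count particles at the start and finish and calculate ln(final concentration / initial concentration). I will confirm increases by titration on the isolation host against a cell-free control. Production gets its own column, since it can occur without a crash.
6. I will pick strains that collapse consistently and propose sampling before, during and after their decline.

I will record the others as showing no detected lysis in liquid under these conditions. That answers the group's question, so I can start the cultures today.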